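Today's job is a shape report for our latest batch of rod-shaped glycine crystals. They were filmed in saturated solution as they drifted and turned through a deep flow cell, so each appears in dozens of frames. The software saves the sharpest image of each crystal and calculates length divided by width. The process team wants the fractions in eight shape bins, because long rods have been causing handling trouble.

Sharpness does not tell me whether a rod lies in the image plane. One pointing partly toward the lens just looks like a stubbier crystal. Its apparent length is true length times the cosine of the tilt, so a ratio of 5.0 reads about 4.3 at 30 degrees. Averaging more crystals will not cancel this, because tilt never lengthens a slender rod. I would undercount exactly the shapes the team cares about.

I therefore need to follow each crystal along its track, compare the views, and measure where its long axis is closest to perpendicular to the optical axis. That includes crystals whose saved image looks fine.

I do not know how much this matters in our cell. On a random subset, I will score both the software's choice and mine, then calculate the fraction reassigned and the mean signed bin change for each starting bin, with bootstrap intervals. Unstable bins get merged. Crystals seen only once go into short, medium or long groups, with a warning that elongation is probably understated.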